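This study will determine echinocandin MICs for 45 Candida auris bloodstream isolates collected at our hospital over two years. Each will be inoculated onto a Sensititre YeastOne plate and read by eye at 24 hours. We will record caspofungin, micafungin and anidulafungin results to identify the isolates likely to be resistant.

Wild-type C. auris can turn an entire caspofungin row pink even when growth is inhibited, so color alone can falsely indicate resistance. For such rows, we will inspect the well bottoms by magnifying mirror and report the lowest concentration reducing growth by about 50% against the drug-free control. Micafungin and anidulafungin will retain their color endpoints, and a result above 0.25 mg/L for either will prompt FKS1 sequencing. Because this off-label approach has little validation, we will first test it on isolates of known genotype.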